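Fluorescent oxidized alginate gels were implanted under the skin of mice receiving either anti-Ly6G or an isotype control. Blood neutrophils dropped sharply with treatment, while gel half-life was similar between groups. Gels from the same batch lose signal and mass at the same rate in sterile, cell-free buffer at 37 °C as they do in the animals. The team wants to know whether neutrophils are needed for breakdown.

Fluorescence declines as chains are cleaved and fragments leave, at an approximate rate k = h + c, where h represents hydrolysis and c represents cellular attack. When cellular oxidants drive breakdown, depletion can mislead because a few surviving neutrophils may maintain c. Here, however, buffer alone reproduces the rate in mice, so k ≈ h and c ≈ 0. There is no appreciable cellular contribution for survivors to maintain. Normalize to baseline, compare half-lives with their uncertainty as usual, and report that neutrophils are not needed for this gel's breakdown.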